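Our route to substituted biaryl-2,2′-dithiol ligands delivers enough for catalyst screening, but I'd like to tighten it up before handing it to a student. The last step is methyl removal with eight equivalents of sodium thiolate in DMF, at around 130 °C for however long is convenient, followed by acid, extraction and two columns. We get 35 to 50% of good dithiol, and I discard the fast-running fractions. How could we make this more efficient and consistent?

My best bet is that your missing yield is in those fast fractions. These dithiols readily oxidise in air to the cyclic disulfide, especially in base or on silica. Hot thiolate can also expel one sulfur to give the aromatic dibenzothiophene, which can dominate at 160 °C, though its extent at 130 °C is uncertain. Incomplete demethylation is the other likely loss, since the second methyl comes off more slowly.

Take an NMR of those fractions. Methyl singlets near 2.3 to 2.4 ppm indicate unfinished reaction, while biaryl signals with neither SMe nor SH fit either cyclic product. Strongly deshielded protons ortho to the biaryl bond, typically above 8 ppm, suggest dibenzothiophene. Confirm by soft-ionisation mass spectrometry, as it is 32 lighter than the disulfide.

For the student's procedure, I would do this:

1. Use fresh thiolate in dry, degassed DMF under nitrogen, because old material loses strength.
2. Hold 130 °C internally and follow quenched aliquots by NMR to establish a fixed time. If it stalls, add thiolate before risking more heat. If dibenzothiophene appears, try shorter or cooler runs.
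3. Cool in ice, acidify under nitrogen with degassed dilute HCl, and extract promptly. Vent through bleach in the hood to catch volatile thiols.
4. Replace the columns with one short plug or a recrystallisation, and store cold under nitrogen.

Recover any disulfide with about four equivalents of sodium borohydride in THF and ethanol, then acidify cautiously, as hydrogen evolves. Dibenzothiophene won't be reduced. If oxidation remains troublesome, deliberately convert the crude to disulfide with iodine, purify that once, and reduce portions before screening.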